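When does a failure to bind mean that nothing is there? In developing oat grain, an antibody to the wall polysaccharide xylan leaves certain cell layers almost unstained. After alkali treatment those layers label strongly, probably because acetyl groups that hid the xylan have been removed.

Likewise, a protein fished from lysate may refuse to bind its bait on a sensor chip. If the purified protein is a dimer, splitting it with acid can restore binding, probably by opening a site between the subunits. Both assays report an unavailable site as a negative.

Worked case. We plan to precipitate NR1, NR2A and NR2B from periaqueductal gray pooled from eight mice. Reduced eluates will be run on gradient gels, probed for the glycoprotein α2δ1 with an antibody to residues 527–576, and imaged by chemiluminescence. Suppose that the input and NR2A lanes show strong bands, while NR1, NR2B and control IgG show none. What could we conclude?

All these negatives rest on a single binding site, and wherever that site is obscured, material goes uncounted. The precipitates correspond to the oat's cell layers: signal in one does not establish detectability in the next. We could conclude that α2δ1 associates with NR2A, but claiming selectivity would risk discarding two partners. Indeed, assembled NR2A receptors contain NR1.

This internal antibody can miss the α2δ1 bound to NR1 and NR2B. Unlike the dimer's obstruction, the problem survives dissociation. Different glycosylation is a possible but unproven reason, so removing sugars cannot replace another antibody. Run replicate blots of every eluate, with input and IgG controls, using an α2 N-terminal antibody as the main probe and a δ1 antibody as confirmation. Count each subunit for which both reproducibly exceed IgG as associated.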